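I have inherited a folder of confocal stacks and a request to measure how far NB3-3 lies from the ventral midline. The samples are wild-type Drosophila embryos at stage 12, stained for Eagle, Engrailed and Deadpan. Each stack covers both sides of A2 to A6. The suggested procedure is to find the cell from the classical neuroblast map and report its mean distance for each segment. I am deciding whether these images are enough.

My one concern is whether position identifies NB3-3 reliably. It fails in the thorax, where a fifth Eagle-positive neuroblast, provisionally NB3-4, takes the expected place and NB3-3 lies lateral to it. Separating those two calls for Msh staining. The extra cell can also appear abdominally in embryos lacking Ubx, or both Ubx and abd-A.

These stacks cover A2 to A6 in wild-type animals, so that cell is absent. The classical map applies, and the existing stains are enough.

In each hemisegment I will use Deadpan to tell neuroblasts from their progeny, and pass over the posterior Engrailed-positive cells, NB7-3 and the NB6-4 glioblast. Of the two Eagle-positive neuroblasts remaining, NB3-3 is the one in row three, column three, with NB2-4 anterolateral to it.

I will draw the midline, measure the perpendicular distance to the centre of the NB3-3 nucleus in micrometres, and average left and right. Then I will report each segment's mean and spread across embryos, as requested.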